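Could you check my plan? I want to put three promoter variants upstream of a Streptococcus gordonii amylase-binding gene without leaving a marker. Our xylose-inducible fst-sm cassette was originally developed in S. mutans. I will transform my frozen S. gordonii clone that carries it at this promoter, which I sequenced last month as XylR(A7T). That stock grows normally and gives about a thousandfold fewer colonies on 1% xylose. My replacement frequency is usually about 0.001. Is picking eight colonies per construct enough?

Go ahead with eight colonies per construct. Borrowed cassettes need a comparison of variants when the allele is unconfirmed or the strain or locus is new, because one repressor residue can abolish selection in a related species. Your figure comes from the very clone you will transform, with its allele sequenced and its cassette already at the target. With thousandfold selection and a replacement frequency of 0.001, about half the colonies should be correct, so eight is ample. Include the usual no-DNA control, confirm marker loss, and sequence each edit.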